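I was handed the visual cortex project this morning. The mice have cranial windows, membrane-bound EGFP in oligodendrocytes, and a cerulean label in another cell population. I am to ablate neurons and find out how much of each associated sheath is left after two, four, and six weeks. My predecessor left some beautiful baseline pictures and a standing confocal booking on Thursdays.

Those pictures only tell me that I can see healthy myelin. By week four, I may be looking at bright lumps strung together by barely fluorescent membrane. If the confocal misses those strands, I will record them as lost, and dividing by a bright baseline won't bring them back.

So I'll move the booking to the two-photon microscope and retake the baselines, at 950 nm to avoid exciting cerulean. First I need some pilot sheaths with dead axons, so I can pick power, averaging, and a threshold that lift the strands out of the background.

I'll follow sheaths lying parallel to the pia and check every dark stretch in brightened single slices. Strands count as sheath. I'll take off only receded ends and, by convention, signal-free gaps over about 1.5 µm, then express what's left as a percentage of baseline.

I don't know how much difference this makes, since the evidence is only descriptive and even two-photon may miss strands. I'll keep one Thursday to compare both modes on the same affected and healthy sheaths.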